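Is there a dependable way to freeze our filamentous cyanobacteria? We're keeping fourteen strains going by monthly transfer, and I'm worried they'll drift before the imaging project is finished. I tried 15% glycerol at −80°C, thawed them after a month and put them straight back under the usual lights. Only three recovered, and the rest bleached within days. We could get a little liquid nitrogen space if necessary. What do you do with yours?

Yes, I'd switch to DMSO or methanol and recover in dim light. Glycerol protects many cyanobacteria poorly, and normal lighting can bleach freshly thawed cells.

- Concentrate healthy cultures and try both 5% methanol and 8% DMSO for each strain.
- Cool at about 1°C per minute to −80°C, then transfer to liquid nitrogen, which is more dependable for long storage.
- Thaw quickly at 35°C, spin gently and resuspend in fresh medium containing nitrate, even for nitrogen fixers.
- Keep them dark for a day, then dim for a week. Allow a month before giving up, since a few surviving filaments can regrow.

Freeze several vials each and test one before stopping transfers. Keep stubborn strains on dimly lit agar slants, transferring every two to three months.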